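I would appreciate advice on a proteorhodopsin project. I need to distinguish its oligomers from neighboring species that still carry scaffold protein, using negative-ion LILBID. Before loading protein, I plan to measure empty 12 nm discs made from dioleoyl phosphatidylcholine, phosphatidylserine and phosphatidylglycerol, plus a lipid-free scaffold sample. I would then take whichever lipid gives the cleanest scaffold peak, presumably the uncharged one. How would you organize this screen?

Add dimyristoyl phosphatidylglycerol (DMPG), because your present screen will end in a tie. By peak width, all three dioleoyl lipids leave about 20 molecules per scaffold monomer, charged or not. Dimyristoyl phosphatidylcholine is little different, but DMPG leaves about half as many. Longer or more unsaturated chains probably strengthen phosphatidylglycerol's hold.

Start by checking each batch by size exclusion, and remake any that gives scaffold trimers or tetramers in its spectrum. Prepare the discs at 30–50 µM in 50 mM ammonium acetate, pH 6.8. Increase the laser energy until you see scaffold monomers with resolved adducts, then leave it alone. Using full widths at half maximum in daltons, calculate (width with lipid − width of bare scaffold) / lipid mass. These counts reflect spread and apply to the empty discs.

DMPG also gives narrower proteorhodopsin peaks than dioleoyl or dimyristoyl phosphatidylcholine. An 8 nm disc trims a few more lipids from the scaffold, while nearly identical masses call for isotope labeling or a scaffold of different mass. Load your protein into DMPG, and confirm its activity and oligomeric state there.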